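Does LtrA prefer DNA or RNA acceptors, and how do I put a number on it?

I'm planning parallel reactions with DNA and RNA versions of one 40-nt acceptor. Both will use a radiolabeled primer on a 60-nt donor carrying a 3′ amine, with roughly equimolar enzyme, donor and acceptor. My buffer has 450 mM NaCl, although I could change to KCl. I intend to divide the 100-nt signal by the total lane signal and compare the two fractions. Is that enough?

You need one more lane, containing primed donor and LtrA with neither acceptor. Run it beside the other two and inspect the region from 90 to 110 nt.

Even with the amine present, LtrA can switch to the end or the middle of a second donor molecule. The resulting cDNAs run with your intended product, and this happens in both DNA and RNA acceptor reactions. Their proportion hasn't been pinned down, so two similar bands could conceal quite different amounts of acceptor switching. Don't rely on changing buffer, since switching looks much the same in 100–200 mM KCl.

Nothing in the extra lane can have come from an acceptor. If it has a real band, excise the products from both complete reactions, then amplify, clone and sequence them. Align the reads to the primer, the acceptor and the entire donor, and credit only those containing acceptor. If you can't sequence, call each fraction an upper bound and leave the preference open. If the extra lane is practically empty there, compare your two fractions as planned.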